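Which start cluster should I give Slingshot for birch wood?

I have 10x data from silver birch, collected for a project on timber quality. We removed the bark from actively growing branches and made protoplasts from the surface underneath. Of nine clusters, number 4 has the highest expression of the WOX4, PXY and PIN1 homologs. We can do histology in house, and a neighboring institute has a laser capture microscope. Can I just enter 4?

Fix your end clusters first, using RNA-seq of birch rays, vessels and fibers cut out on that microscope. Compute correlations between clusters and references over all expressed genes, and tally the upregulated genes each pair shares. Where both point to one cell type, you have an endpoint. Then look elsewhere for separate ray and fusiform starts, where meristem gene sets should be strongest.

The reason is that debarking carries off most true initials. Ray parenchyma can then lead for your three markers, and Slingshot will run outward from that endpoint if you tell it to. Seeing those transcripts near the cambium by in situ hybridization won't protect you, because rays are there as well.

If you can't get references, examine cluster 4 for photosynthesis genes and see whether its probes follow rays in tangential sections. If both hold, call it putative ray parenchyma and direct development toward it. If the evidence is unclear, leave it unnamed and omit arrows.

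The approach was worked out in poplar, and reports from other labs are mixed, so verify it in birch before relabeling anything.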